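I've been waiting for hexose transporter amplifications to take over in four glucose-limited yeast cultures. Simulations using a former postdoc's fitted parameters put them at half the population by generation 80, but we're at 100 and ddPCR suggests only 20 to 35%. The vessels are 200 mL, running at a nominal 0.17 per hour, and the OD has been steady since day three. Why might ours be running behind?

Check first that you and the simulation mean the same thing by a generation. At 0.17 per hour, a doubling takes 4.1 hours and a volume change takes 5.9. If you count doublings and the code counts volume changes, your generation 100 is its 69. Assuming an advantage near 10%, it would predict about 25% there, right in your range. Check that time zero matches too.

If the clocks agree, I'd suspect the inherited parameters. A fitted formation rate absorbs any amplifications already in the original inoculum, so it may not transfer to yours. At s = 0.1, a fourfold overestimate brings the predicted sweep forward about 14 generations, and a true s of 0.08 would cost you a similar amount. Refit the old data with a free starting frequency, and compete one of your amplified clones against the ancestor. Check which model the postdoc used, too. With s near 0.1, a Wright-Fisher fit to chemostat data can absorb timing errors into a rate severalfold too high. That largely cancels if you also predict with Wright-Fisher, but could make an explicit chemostat simulation run early, in which case refit with the chemostat model.

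Next, weigh a day's effluent and measure the actual working volume. Steady OD doesn't confirm the dilution rate, because biomass is set mainly by feed glucose. A pump running 15% slow would put you at generation 85.

Competition from other adaptive mutants is also common by this stage, particularly those affecting glucose sensing and Ras/PKA signaling. If the model omits them, it will overpredict the later rise. Finally, check how you convert ddPCR to frequency. It measures mean copy number, so assuming two extra copies when carriers have one halves your estimate, and a probe may count both HXT6 and HXT7. Testing 30 to 50 colonies gives a rough independent check.

To separate these, plot ln(p/(1 − p)) against hours for your stored samples and the simulation, where p is the carrier frequency. A parallel but delayed line points to formation rate or starting conditions, a shallower one to the clock, flow or s, and a flattening one to competitors, which population sequencing can confirm.

Meanwhile, keep all four running and freeze samples daily. With a sustained 10% advantage, they should reach half in another 6 to 14 generations.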